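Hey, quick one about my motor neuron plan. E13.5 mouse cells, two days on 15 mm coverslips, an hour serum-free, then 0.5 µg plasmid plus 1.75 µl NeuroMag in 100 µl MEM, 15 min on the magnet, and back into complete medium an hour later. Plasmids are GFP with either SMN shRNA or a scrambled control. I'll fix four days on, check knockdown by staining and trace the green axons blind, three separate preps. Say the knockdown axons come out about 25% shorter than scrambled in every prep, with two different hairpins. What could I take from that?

From the neuron's side, the procedure means roughly two hours without complete medium, several liquid changes and a load of particles pulled onto its membrane. Four days of recovery follow, during which the hairpin is expressed and existing SMN gradually decays.

The beads and brief deprivation could injure these sensitive cells or stall their axons. However, scrambled cells experience the same treatment, and tracing only green neurons compares cells that all took up complexes. To create a 25% gap, the injury would have to be consistently worse with both SMN plasmids in every preparation, which is unlikely with matched backbones and DNA quality. SMN loss might increase sensitivity to handling, but the handling ends well before SMN falls.

Timing matters in another way. Each neuron grows its axon with normal SMN for two days, and probably for part of the next couple, so the final length includes growth before depletion. Any loss of the most depleted cells would also remove them from measurement. Both effects would tend to understate the deficit. Shortening merely because cells are dying is unlikely to dominate if traced neurons have intact nuclei and unfragmented axons.

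Provided staining confirms knockdown in the green cells, the reasonable conclusion is that lowering SMN reduces axon length by about a quarter in these cultured motor neurons at six days. Agreement between two hairpins makes an off-target explanation unlikely, and rescue with hairpin-resistant SMN would strengthen it further. A single endpoint does not distinguish slower extension from retraction, or establish that SMN acts locally in the axon.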